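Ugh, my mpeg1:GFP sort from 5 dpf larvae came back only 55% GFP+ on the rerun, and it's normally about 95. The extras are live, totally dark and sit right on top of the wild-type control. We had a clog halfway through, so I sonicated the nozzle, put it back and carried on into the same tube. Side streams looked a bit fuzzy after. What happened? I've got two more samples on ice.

Most likely your drop delay was wrong after the clog. Reseating the nozzle shifts the breakoff, so the sorter sees a green cell but deflects a neighbouring drop. With macrophages so rare, any cell in that drop is almost certainly negative. The fuzzy side streams suggest the breakoff was also unstable, from leftover debris, air or a poor seal. The clog itself may also have sprayed unsorted cells into your tube.

Before loading the next sample, flush the sample line, clean the nozzle again, check the O-ring and reseat it. With the voltage off, dry the deflection plates and sort chamber. Let the stream settle for about ten minutes, get the side streams tight, then redo the drop delay with beads. If they still fan, purge bubbles from the sheath filter or swap the nozzle and recalibrate.

Keep your samples on ice meanwhile, and pass each through a 35 to 40 µm strainer just before loading. Dilute them if they are dense, and if they are stringy, add DNase I at about 50 µg/mL in buffer with magnesium and no EDTA. Use a 100 µm nozzle, purity mode and a modest event rate.

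Then sort a few hundred to a thousand cells and rerun them, flushing the line first. If you're back above 90%, carry on into a fresh tube. If beads sort cleanly but cells don't, suspect clumps, so refilter and tighten the singlet gates. If the stream won't stabilise, move to another sorter if one is free.

You can rescue the first tube by re-sorting it, though you may lose half the macrophages. For RNA work I'd replace it if possible, since it is too contaminated as it stands and a second sort makes its handling different. After any future clog, cap the collection tube, recheck the delay and start a new tube, so the cells you already have stay clean.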